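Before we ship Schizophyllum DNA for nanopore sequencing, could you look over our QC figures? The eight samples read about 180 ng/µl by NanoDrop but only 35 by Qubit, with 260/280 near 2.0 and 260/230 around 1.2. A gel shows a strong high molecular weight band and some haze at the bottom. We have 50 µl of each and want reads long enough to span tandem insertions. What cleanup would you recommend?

I'd treat with RNase A, then do one gentle bead cleanup. The fivefold gap between readings and the haze suggest residual RNA, while the low 260/230 points to polysaccharide or extraction salts. Trust the Qubit, which gives you about 1.75 µg per sample. That leaves little to spare, so check the provider's minimum and try one sample first.

Add 1 µl of 10 mg/ml DNase-free RNase A and incubate for 30 minutes at 37 °C. Add 0.6 volumes of AMPure XP or equivalent, mix by flicking and allow ten minutes to bind. Wash twice with fresh 80% ethanol, dry for only 30 seconds, and elute in 35 µl of 10 mM Tris, pH 8, for 20 to 30 minutes at 37 °C. Use wide-bore tips, and keep the supernatant until you've confirmed recovery.

Aim for 260/280 near 1.8, 260/230 around 2.0 and a NanoDrop reading within about 1.5 times the Qubit. If the sample stays slimy or the ratio stays poor, suspect schizophyllan. A high-salt CTAB and chloroform cleanup helps, but given the losses, I'd re-extract that way from young, well-washed mycelium.

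An ordinary gel can't distinguish 20 kb from 100 kb, so ask for pulsed-field or Femto Pulse sizing and a ligation library without shearing. Skip size selection unless you extract more DNA, and ship chilled.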